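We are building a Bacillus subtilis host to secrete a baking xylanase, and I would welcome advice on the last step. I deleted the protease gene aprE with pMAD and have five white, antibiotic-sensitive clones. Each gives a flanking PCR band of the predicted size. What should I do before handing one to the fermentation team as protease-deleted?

The natural first move is to sequence the junction and confirm backbone loss. Do both, but neither detects an aprE copy acquired at another locus, which can arise during pMAD deletion even from a single-copy parent.

The deciding test is PCR with two aprE-specific primers entirely inside the deleted segment. Hand over a purified clone only if that reaction is blank, its DNA amplifies an unrelated locus, the parent gives the internal band and water gives nothing. If a candidate shows a band, restreak it, extract fresh DNA and reject it if the band persists.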